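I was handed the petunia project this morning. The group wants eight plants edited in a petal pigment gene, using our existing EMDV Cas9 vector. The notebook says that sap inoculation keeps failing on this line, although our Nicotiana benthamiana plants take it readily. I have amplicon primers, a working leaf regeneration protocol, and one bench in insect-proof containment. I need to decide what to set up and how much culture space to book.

A graft could carry the vector across. My instinct is to put petunia on top, where a growing shoot should draw in virus through the phloem. That reasoning misleads in tobacco, which edits roughly three times better as the rootstock, probably because it becomes more widely infected. The evidence is slim and may not transfer to petunia, so I will make petunia rootstocks my leading option and build both orientations.

I will keep side buds on the rootstocks, let the unions heal for seven days, and only then inoculate the N. benthamiana partner. Once young petunia leaves show symptoms, I will calculate indel reads over total reads and choose the orientation by that measurement.

I must also avoid booking space straight from the leaf number. Infected cells seem to regenerate poorly, and in tobacco the edited share of plants is only about half the leaf frequency. If my best leaves read 40%, I will provisionally assume 20%. Eight edited plants would take 40 regenerants, so I will book for 60 and genotype the first shoots to check.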